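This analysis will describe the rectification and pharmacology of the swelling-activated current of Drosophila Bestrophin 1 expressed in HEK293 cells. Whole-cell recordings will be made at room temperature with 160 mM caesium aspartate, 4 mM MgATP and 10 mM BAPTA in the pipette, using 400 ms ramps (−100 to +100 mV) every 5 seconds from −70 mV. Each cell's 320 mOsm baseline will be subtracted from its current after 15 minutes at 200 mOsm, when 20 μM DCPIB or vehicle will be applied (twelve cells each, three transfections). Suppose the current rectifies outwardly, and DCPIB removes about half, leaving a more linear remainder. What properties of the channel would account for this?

Before assigning these properties to one channel, I need to ask what else the subtraction leaves in. HEK293 cells have their own volume-regulated anion channel, VRAC, made of LRRC8 subunits. It is largely closed at 320 mOsm and opens on swelling, so it survives baseline subtraction. Fifteen minutes at 200 mOsm with ATP in the pipette is a strong stimulus, and BAPTA won't reliably prevent it. The vehicle group would control for drift while containing exactly the same contaminating current.

Could it be large enough? It would need to supply about half the total, and native VRAC in these cells commonly reaches the nanoampere range. It also rectifies outwardly and is mostly blocked by 20 μM DCPIB, whereas bestrophin currents tend to be more linear. Both the size and the signature fit, even without any boost from expressing dBest1.

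I could instead imagine a single rectifying channel that DCPIB blocks more strongly at positive voltages. That would also straighten the curve, but it would require the host current to be nearly absent under conditions well suited to activating it. I find that much less likely.

I also can't automatically call the remainder dBest1, because a seal leak developing during prolonged swelling would be linear and drug-resistant too. Leak should reverse near zero, whereas an anion current with aspartate inside and chloride outside should reverse at negative voltages and shift when bath chloride is replaced.

My reading is therefore that this is probably a mixture of two conductances. DCPIB removes the outwardly rectifying host VRAC, leaving a more linear, relatively resistant current that is plausibly dBest1. I wouldn't report either outward rectification or 50% block as a dBest1 property. I'd run the same protocol in mock-transfected cells, compare their current with the DCPIB-sensitive difference current, and then characterise dBest1 in LRRC8A-knockout cells alongside a vector control.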